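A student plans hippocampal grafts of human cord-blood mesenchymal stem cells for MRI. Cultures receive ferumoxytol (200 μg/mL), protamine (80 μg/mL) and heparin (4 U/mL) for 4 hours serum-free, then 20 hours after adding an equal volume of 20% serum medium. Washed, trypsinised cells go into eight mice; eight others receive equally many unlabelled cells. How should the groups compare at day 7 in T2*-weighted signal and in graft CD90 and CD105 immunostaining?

Heparin and protamine assemble with ferumoxytol into complexes that cells take up into endosomes. The iron oxide disturbs the local magnetic field and shortens T2*, darkening a region somewhat larger than the graft. Cells divide little after grafting, so plenty of iron should remain at one week. Unlabelled cells give little contrast beyond the needle track and any small bleed.

Could loading change the cells enough that they no longer represent ordinary mesenchymal stem cells? That would require substantial toxicity or a switch in differentiation. Here exposure lasts only a day, concentrations halve after four hours, and excess complexes are washed away. The iron is carbohydrate-coated, dissolves slowly and is then largely stored in ferritin. Such loading is unlikely to alter CD90 or CD105, and both groups experience the same brain environment after grafting.

At day 7, labelled grafts should therefore appear as distinct dark areas with much lower T2*-weighted signal than unlabelled grafts, while surviving graft cells in both groups should stain similarly for CD90 and CD105.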